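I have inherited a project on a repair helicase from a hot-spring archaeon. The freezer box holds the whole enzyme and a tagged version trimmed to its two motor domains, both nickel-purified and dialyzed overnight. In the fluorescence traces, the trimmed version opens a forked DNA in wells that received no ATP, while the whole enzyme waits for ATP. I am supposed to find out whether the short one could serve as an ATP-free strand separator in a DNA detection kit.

Before anything else, I need to dialyze the short protein further and see whether it starts needing ATP. A motor core can apparently keep enough nucleotide through a column and one night of dialysis to unwind DNA. The whole enzyme cannot settle this, since it may let go more readily.

I will read A260/A280 on both stocks, blanked with their dialysis buffer. About 0.6 means clean protein, and near 1 suggests nucleotide or nucleic acid. Keeping some original aside, I will change buffer until the ratio settles near 0.6, testing for nucleic acid if it stays up. Once SDS-PAGE shows intact protein, I will assay old and new samples at one concentration, with and without ATP.

If the new sample works only with ATP, carryover is the likely explanation and the kit idea fails. If it never works, I have probably damaged it. If it still works alone, nucleases and passive melting come next. Such retention is documented in very few proteins, so this retest has to decide it for mine.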